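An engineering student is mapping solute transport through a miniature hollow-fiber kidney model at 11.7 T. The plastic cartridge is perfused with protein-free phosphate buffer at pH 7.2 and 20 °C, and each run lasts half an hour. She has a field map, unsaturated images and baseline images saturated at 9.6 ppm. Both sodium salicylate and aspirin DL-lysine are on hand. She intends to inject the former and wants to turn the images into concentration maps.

The signal arises when saturated phenolic protons on salicylate exchange into water and reduce its magnetization. Aspirin has no such proton until it is hydrolyzed. The choice of agent and the calculation both follow from this.

1. Count the exchanging protons. Salicylate at molar concentration C supplies one per molecule, against about 111 M water protons, so their fraction is f = C/111.

2. Relate that fraction to signal. Define ST = 1 − Mz/M0, with Mz measured under saturation at +9.6 ppm and M0 without it. For small effects, the increase over baseline is ΔST ≈ fkαT1[1 − exp(−t/T1)], where k is the exchange rate, α the saturation efficiency, t the saturation time and T1 the water relaxation time. Under fixed conditions, this reduces to ΔST ≈ aC.

3. Allow for conversion. If D is the local concentration of delivered material and h is the fraction present as salicylate, then ΔST ≈ aDh. For sodium salicylate, h = 1.

4. Ask whether aspirin could win. In a mouse, blood and liver esterases push h toward one within minutes. An apparently larger D can then give aspirin the stronger kidney contrast, so both agents deserve testing there.

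5. Apply this to the cartridge. Protein-free buffer contains no esterases, and spontaneous hydrolysis at this temperature and pH takes days. Aspirin's h stays near zero throughout a run. There is also no albumin to bind the compounds differently. Sodium salicylate is the right choice, as she planned.

6. Determine a. Scan sodium salicylate standards in the same buffer at 20 °C with identical saturation settings, and fit blank-subtracted ST against concentration over the linear range.

7. Make the maps. Check the field map for frequency shifts, inject sodium salicylate, subtract each voxel's mean baseline ST, and report C = ΔST/a for fluid-filled voxels.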